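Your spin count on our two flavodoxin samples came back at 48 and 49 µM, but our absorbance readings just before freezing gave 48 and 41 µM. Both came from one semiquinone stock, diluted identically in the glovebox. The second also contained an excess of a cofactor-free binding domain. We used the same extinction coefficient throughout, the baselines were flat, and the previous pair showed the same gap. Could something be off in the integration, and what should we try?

An integration error is possible, but I would suspect the shared extinction coefficient first. Both samples came from one stock and should contain the same amount of radical, as the spin counts indicate. The repeatable outlier is the absorbance with the binding domain, which could shift or weaken the semiquinone band by about 15% without absorbing anything itself.

Overlay your full spectra first. A shifted or reshaped band around 580 to 620 nm supports a changed flavin environment. Loss there with growth near 370 to 400 nm suggests some anionic radical, although that would be unusual for flavodoxin. Recovery near 460 nm would instead suggest oxidation, so degas the domain stock more thoroughly, but that should have lowered the spin count too.

Next, titrate the domain into semiquinone anaerobically, alongside a buffer control and correcting for dilution. A change that levels off as binding saturates, with a constant spin count, would settle it. You can then calibrate a coefficient for the complex, which should be about 0.84 times your present value under these conditions.

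On the EPR side, we can reintegrate with identical limits and rerun both at lower power in matched tubes, since binding can alter saturation. Spin counts are typically good to only about 10%, so duplicates are worthwhile. Meanwhile, I would use about 48 µM for both.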